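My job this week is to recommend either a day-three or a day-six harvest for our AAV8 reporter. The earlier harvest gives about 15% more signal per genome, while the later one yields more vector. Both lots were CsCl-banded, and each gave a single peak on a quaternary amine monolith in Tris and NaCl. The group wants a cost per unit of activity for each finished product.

Before costing anything, I need to know whether those peaks conceal different shares of capsids with exposed VP1 N-termini. Such particles survive CsCl and mostly merge with normal AAV8 unless magnesium is present. I will rerun both lots with 10 mM MgCl₂ in both buffers, since 2 mM is unproven, then collect, neutralize, and titer the main and late peaks separately. The late particles seem less potent, though evidence is limited, so I will assay each fraction at several matched genome doses. Main-peak yield and activity will then determine my costs.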